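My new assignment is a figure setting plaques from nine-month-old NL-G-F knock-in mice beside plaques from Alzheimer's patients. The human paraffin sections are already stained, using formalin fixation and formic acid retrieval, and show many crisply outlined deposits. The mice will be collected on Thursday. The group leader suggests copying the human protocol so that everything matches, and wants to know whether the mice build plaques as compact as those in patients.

I should fix the mouse brains in Davidson's fluid, keeping one hemisphere from a few animals in paraformaldehyde as a control. Matching protocols does not guarantee matching preservation. Human plaques tolerate the usual treatment, but in these mice paraformaldehyde followed by formic acid can make plaques look diffuse, and buffered formalin probably does too. I could end up describing a species difference that I had created.

I will mix 37% formaldehyde, 95% ethanol, glacial acetic acid and water at 2:3:1:3, perfuse with saline, and immediately immerse the tissue for one day. After paraffin embedding, I will cut 6 µm sections, dewax them and apply 98% formic acid for four minutes. I need an N-terminal Aβ stain and an Aβ38/Aβ42 double label, since Aβ42 alone barely shows the problem.

Support for this approach is qualitative, so I will image the paired hemispheres at identical settings and check cores with thioflavin S on adjacent sections without formic acid. If the looseness depends on the fixative, I cannot attribute it to species.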